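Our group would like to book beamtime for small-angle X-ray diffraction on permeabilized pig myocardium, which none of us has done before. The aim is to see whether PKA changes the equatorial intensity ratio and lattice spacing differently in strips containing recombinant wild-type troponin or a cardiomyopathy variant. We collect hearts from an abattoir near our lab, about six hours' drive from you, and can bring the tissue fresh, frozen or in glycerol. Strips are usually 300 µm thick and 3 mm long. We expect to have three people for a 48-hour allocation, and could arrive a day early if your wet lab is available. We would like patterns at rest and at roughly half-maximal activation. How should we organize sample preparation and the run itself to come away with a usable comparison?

I would prepare the tissue at home, bring it in glycerol and use the early day for exchange. Dissect along the fibres, skin overnight in cold relaxing solution with 1% Triton and protease inhibitors, and keep it in 50% glycerol relaxing solution at −20 °C, ideally for under two weeks. Confirm exchange and the PKA response beforehand, thinning strips towards 200 µm if exchange is poor.

Use four groups, wild type and variant with PKA or sham treatment, aiming for 10 strips each across at least four hearts, plus spares. Measure each group's pCa50 at home, since half-maximal activation will need different calcium levels. Bring strips already clipped, exchange overnight, and stagger the hour-long PKA incubations.

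Allow the first four to six hours for setup and radiation damage tests, then about 40 minutes per strip. Record relaxed and activated patterns with force, moving to fresh tissue for each exposure. Hold sarcomere length and temperature constant, since both affect the pattern. Interleave groups, work overlapping shifts and analyse as you go. If time runs short, prioritize relaxed patterns.

Before booking, confirm wet lab access, the force rig, sarcomere length measurement and tissue paperwork, and ask about sending test strips ahead.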